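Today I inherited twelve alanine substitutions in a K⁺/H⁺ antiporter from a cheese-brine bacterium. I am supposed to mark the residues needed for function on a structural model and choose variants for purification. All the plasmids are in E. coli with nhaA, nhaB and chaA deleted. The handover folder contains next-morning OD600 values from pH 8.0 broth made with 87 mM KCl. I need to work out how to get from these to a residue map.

Most people would divide each density by the wild-type value, then try pH 8.5 if the differences looked small. I can see both steps spoiling my map. With that much potassium the host grows at pH 8.0 anyway, so a dead variant could look partly functional. At 8.5, cells with a working transporter may stop growing, so I could label a dispensable residue essential.

I need fresh calls, and the change that matters most is removing the added KCl while remaining at pH 8.0.

1. For each litre I will dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, bringing one batch to pH 8.0 and another to 7.0 with Tris base. No KCl, NaCl, KOH or NaOH goes in. Potassium from the nutrients should suffice.
2. Beside the variants and wild type, I will run the empty plasmid, a proven K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. That last one tells me whether trace sodium could account for growth.
3. I will take precultures to OD600 1.0 in the neutral batch and use 1% inocula for both media.
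4. I will measure after 24 hours at 37 °C, so that a long lag is less likely to pass for inactivity.
5. I need every strain to grow at 7.0, with the positive control growing and both negatives failing at 8.0. If that pattern is missing, I will step finely between 7.5 and 8.5 and adopt the mildest pH that gives it.
6. Failed variants get another test with 87 mM KCl, compared against the vector, since a substitution might merely weaken potassium affinity. I should also check that those proteins reach the membrane.
7. I will confirm rescuing variants by acridine orange dequenching in everted vesicles with sodium-free KCl.

Support for this recipe is narrow, so I want to see my own wild type rescue before I colour any residues or choose anything to purify.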